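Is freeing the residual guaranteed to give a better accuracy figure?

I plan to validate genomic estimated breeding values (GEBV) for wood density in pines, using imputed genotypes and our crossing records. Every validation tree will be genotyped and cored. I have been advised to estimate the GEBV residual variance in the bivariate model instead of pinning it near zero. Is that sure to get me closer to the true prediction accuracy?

No. Whether it improves the accuracy estimate is an open question. What it does give you is a measure of how much GEBV variation fails to track your pedigree, which a pinned residual hides.

Pinning asserts that GEBV heritability is 1. With imputed genotypes and recorded pedigrees in beef cattle, the estimate can drop to around 0.4, while some populations stay near 1. That evidence comes from cattle, so go in without assuming either outcome for pines.

Use trees outside the training set whose genotypes agree with the crossing records. Estimate both additive variances, their covariance and both residual variances by REML. Since your trees have both measurements, estimate the residual covariance too. GEBV heritability is its additive variance divided by its additive plus residual variance. If that is clearly under 1, look into parentage, sample labels, imputation and family connections before choosing an explanation, because thin pedigree links could shift real genetic variance into the residual.

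Spend the two extra parameters, and publish the heritability and genetic correlation together with their standard errors.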